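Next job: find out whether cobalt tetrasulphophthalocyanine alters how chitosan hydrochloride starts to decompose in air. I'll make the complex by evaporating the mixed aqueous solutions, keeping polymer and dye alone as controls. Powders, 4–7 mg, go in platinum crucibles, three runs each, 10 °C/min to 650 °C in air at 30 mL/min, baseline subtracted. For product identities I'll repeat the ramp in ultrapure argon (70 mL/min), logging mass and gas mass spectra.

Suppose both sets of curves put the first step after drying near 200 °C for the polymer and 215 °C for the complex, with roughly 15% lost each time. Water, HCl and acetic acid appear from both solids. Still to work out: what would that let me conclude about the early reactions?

Let's start with the change of gas. Identifying products under argon works for materials whose decomposition doesn't need oxygen, and a cobalt phthalocyanine could plausibly catalyse oxidation. But if oxygen drove this step, removing it should shift the temperature or mass loss. We see the same temperatures and roughly 15% loss in both gases, for both solids. Minor oxidation may occur, but it is unlikely to dominate here. The later burning of char is another matter.

Next, we usually treat argon as spectrally silent, yet its minor isotopes sit at masses 36 and 38, exactly where HCl does. That background is steady, though, so it can't readily imitate a peak that follows the mass loss. We can confirm the assignment with the chlorine fragments at 35 and 37.

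Could the dye simply dilute the polymer? That would shrink the step without moving it by 15 °C, which is also well beyond the usual scatter for small, matched samples. The dye-only curve lets us check its own contribution.

So we can conclude that the early decomposition is mainly thermal and non-oxidative, and that the argon products are a reasonable guide to that step in air. They fit loss of HCl from ammonium chloride groups, dehydration, and cleavage of residual N-acetyl groups to give acetic acid. The complex delays this step by about 15 °C, with apparently similar chemistry. Sulphonate–ammonium pairing is a plausible reason, although these data don't establish that mechanism, a specific role for cobalt, or identical product proportions.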